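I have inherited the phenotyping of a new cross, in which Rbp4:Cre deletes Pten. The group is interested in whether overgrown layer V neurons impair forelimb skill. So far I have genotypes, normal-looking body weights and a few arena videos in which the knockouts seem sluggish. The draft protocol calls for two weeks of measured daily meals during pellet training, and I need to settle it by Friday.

This driver recombines in liver as well as cortex, and Pten regulates growth. When Rbp4:Cre activates MEK1, the liver enlarges, and routine mild food restriction can bring illness and death. I cannot assume that our allele does the same, so I will first check hepatic recombination and liver-to-body weight ratios in a few knockouts and littermates of testing age. Normal weights do not reassure me, because a heavy liver could conceal wasting.

If the liver is affected, measured meals are out. I will provide sucrose pellets at home for at least a week, followed by two days of habituation and two of shaping. Everyone will lose chow for only 2-4 hours ahead of a daily 5-minute session. That needs piloting in this cross, beginning at two hours, with daily condition checks. Any illness means stopping and involving our veterinarian.

The sluggishness might be systemic too. I will compare it with rotarod performance, but I would need a brain-restricted deletion before blaming layer V.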